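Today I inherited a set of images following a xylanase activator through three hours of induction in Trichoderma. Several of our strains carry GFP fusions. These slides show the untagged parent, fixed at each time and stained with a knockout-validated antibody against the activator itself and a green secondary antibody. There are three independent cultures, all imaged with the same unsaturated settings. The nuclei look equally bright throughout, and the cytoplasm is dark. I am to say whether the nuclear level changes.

Steady green nuclei would make me cautious if the light came from a GFP fusion. GFP can survive after its partner is degraded and apparently stay in the nucleus, and I would then need time-matched blots to distinguish the fusion from the released tag.

These cells, however, are the untagged parent. The signal comes from an antibody applied after fixation that recognizes the activator itself. There is no durable fluorescent tag to be left behind, so a blot for free GFP would have nothing to find.

I will do the ordinary analysis. I will outline nuclei without reference to their green brightness, subtract background and measure the integrated signal in each. Then I will average within each culture and time point, treating the three cultures as my replicates. I will express each time relative to the first and give confidence intervals.

If the numbers agree with my impression, I will report that nuclear activator, measured by immunostaining, showed no detectable change over three hours, and state how large a change the intervals allow.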